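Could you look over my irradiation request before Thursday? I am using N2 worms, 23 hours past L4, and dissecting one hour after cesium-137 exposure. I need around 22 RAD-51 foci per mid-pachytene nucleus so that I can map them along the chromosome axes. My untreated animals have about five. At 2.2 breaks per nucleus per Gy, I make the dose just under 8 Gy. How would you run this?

Plan on about 24 Gy, using dose ≈ (target foci − 5) / 0.7. Break yields overpredict induced foci roughly threefold, so your dose would leave you with only 10 or 11 in total. Expect about 12 at 10 Gy and 25 at 30 Gy. Not every lab finds the same response, so pilot 0, 10, 20, 30 and 45 Gy, interpolate from your counts, and confirm in fresh worms. For mapping, stay at or below 30 Gy, because by 60 Gy foci lose their normal preference for chromosome arms.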